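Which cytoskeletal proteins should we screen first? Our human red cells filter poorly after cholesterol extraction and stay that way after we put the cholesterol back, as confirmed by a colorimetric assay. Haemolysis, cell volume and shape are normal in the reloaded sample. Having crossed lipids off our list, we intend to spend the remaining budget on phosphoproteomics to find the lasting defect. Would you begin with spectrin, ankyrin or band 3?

Best answer: Hold the order, because your screen rests on an exclusion you have not yet made. Returning cholesterol can refill the membrane and restore central sphingomyelin-rich domains while leaving the rim without its cholesterol-enriched ones. An extract cannot reveal that difference.

Repeat the three treatments on freshly drawn blood, as refrigeration removes domains. Stain one live aliquot of each with mCherry-D4 for cholesterol and another with BODIPY-sphingomyelin to identify the central population. Collect confocal images under matched temperature and spreading conditions. Then calculate domains per visible face and rim count divided by total count, and compare both with the same donor's untreated cells, using tolerances chosen in advance.

If both recover and filtration is still poor, a protein screen becomes much easier to justify. If only the centre recovers, lipid organization belongs back on your list. With normal haemolysis, volume and shape, your cells would then be useful for separating cholesterol amount from arrangement.

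Support for this comes from limited room-temperature work, and causation is unsettled. Try other loading regimens and see whether rim domains and filtration return together.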